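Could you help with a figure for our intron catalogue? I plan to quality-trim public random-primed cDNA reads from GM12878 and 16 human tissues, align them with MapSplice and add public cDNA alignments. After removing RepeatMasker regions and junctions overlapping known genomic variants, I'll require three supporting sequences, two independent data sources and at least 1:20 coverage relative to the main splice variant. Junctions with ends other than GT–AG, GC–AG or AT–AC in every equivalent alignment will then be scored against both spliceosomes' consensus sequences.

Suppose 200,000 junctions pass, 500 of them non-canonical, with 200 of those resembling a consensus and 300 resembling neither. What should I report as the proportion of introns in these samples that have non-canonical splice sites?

Report about 0.1% (200 of roughly 200,000) as your provisional estimate, and list the other 300 separately as unverified junctions. The full 0.25% probably overstates it.

Reverse transcriptase can jump between short direct repeats in folded RNA, leaving cDNA deletions that look like introns with arbitrary ends. Because the same RNA encourages the same jump in different libraries, these can recur across sources and exceed 1:20 coverage. Genomic variant filters miss them, and RepeatMasker won't flag such short repeats. Junctions resembling neither consensus are the main suspects, and they make up 60% of your non-canonical set.

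Check both groups for direct repeats at their boundaries, and confirm a sample by direct RNA sequencing before counting any of the 300.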